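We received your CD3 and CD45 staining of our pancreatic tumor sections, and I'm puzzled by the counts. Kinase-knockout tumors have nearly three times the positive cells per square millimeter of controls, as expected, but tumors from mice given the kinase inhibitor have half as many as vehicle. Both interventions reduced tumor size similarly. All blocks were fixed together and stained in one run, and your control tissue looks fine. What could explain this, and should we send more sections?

Please hold off on sending more sections. My best bet is a real biological difference: the knockout affects only tumor cells, whereas the inhibitor also reaches leukocytes, which may need this kinase or a related one to proliferate or migrate. Sizes could still match if the knockout works through immunity and the drug slows tumor cells directly. This varies by compound and model, so it needs checking. Shared processing and good control tissue make a staining failure unlikely.

I would check these in order:

- The drug may suppress immune cells, even in mice that look well. Compare the markers separately, since a disproportionate CD3 drop suggests a T cell effect, while CD45 loss beyond that implicates other leukocytes. Blood counts and spleen flow cytometry would help distinguish systemic loss from poor recruitment.
- The scored regions may differ. Necrosis, fibrosis or included lymph nodes can skew density, so the existing slides should be rescored on viable tumor, separating margin from core, with one value per mouse.
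- The experiments may have different baselines. Compare vehicle with the knockout's controls, and check harvest days and whether one or two tumors drive the result.

Please send the dosing schedule, harvest dates and any H&E images first. If the difference survives rescoring, four or five unstained sections per tumor, plus spleen if available, would cover CD8, F4/80, Ki67 and cleaved caspase-3. Dosing mice bearing knockout tumors would then test whether the drug lowers infiltration independently of the tumor's kinase. Before claiming a shared mechanism, compare both interventions in normal and Rag2-deficient mice. A benefit that persists doesn't require T or B cells.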